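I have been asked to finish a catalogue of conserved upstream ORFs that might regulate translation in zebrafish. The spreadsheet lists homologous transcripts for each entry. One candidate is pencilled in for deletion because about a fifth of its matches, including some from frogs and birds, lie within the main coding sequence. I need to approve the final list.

Real regulatory uORFs can appear fused to the main ORF in about a quarter of homologous transcripts, even across distant lineages, because splicing can yield both forms. Deleting this entry would therefore be premature. That knowledge comes from one plant family, so I cannot simply borrow the plant cutoff of 0.3. I will calculate fused / (fused + separate), using at least ten transcripts each, for known vertebrate regulators and choose a cutoff that retains them. If my candidate falls just below it, I will mark it unresolved and keep it for testing.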